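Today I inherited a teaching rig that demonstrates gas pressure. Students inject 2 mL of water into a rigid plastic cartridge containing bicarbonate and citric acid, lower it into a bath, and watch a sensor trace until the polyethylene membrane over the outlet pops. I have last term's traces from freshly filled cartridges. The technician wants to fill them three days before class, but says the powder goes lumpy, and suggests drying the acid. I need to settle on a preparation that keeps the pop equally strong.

A burst pressure records how strong the outlet was at the moment it failed. If the outlet is wet gelatin, that strength appears to fall with time, so anything that slows the gas also weakens the burst. Drying citric acid monohydrate does this in lacquered capsules, where little water enters and the crystals' own water matters.

Our membrane is polyethylene, which will not soften during a short soak. The students also inject far more water than the crystals ever held. I therefore have no reason to preserve the hydrate or shield the outlet, and I will follow the technician's suggestion.

1. I will vacuum-dry the acid to constant mass and cool it in a closed container. I will leave the bicarbonate unheated, because heat can decompose it.
2. I will keep the same number of moles of each reagent as last term. If that recipe used monohydrate, each gram becomes about 0.91 g of fully dried acid.
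3. I will mix the powders and fill clean, dry cartridges in dry air, so that the charge does not pick up moisture again.
4. I will fit membranes from the usual stock, cap the injection ports and heat-seal the cartridges in foil. A desiccant sachet can go in, since there is no gelatin shell to turn brittle.
5. I will store the pouches at room temperature and have students open them just before use.
6. Ahead of the first class, I will fire five fresh cartridges and five that have waited three days, recording lag, slope, peak pressure and where each one fails.

I expect the peaks to resemble last term's, because the membrane sets them. If lumps return, I will look for leaking pouches or damp filling air. If a peak is low, I will inspect the membrane and its seating. A small shift in firing time alone would not make me change the preparation.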